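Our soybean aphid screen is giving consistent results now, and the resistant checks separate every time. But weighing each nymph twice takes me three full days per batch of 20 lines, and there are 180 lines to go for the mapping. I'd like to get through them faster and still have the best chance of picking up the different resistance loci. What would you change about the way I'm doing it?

I'd stop weighing individual nymphs and count aphids per plant. Population growth captures survival, development and fecundity, so it should detect more kinds of resistance for less work.

1. Put five wingless adults on each plant at the first trifoliate stage, cage plants individually and count at 7 and 14 days. Photograph heavy colonies or estimate in tens. Keep the numbers, since resistant or susceptible calls hide smaller loci.

2. Try this first on 20 lines you've already weighed, including intermediates. Separating the checks only shows that you can detect large effects.

3. Test every line with about three plants, one per run, in randomised batches with the same checks. For mapping, more lines help more than extra replicates. Include the previously weighed lines so that all share one measure.

4. Map log counts adjusted for batch, analysing both dates.

5. Add an uncaged test with a quick abundance rating if the parents differ in aphid settling, because cages can hide loci affecting preference.

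If counts prove too noisy, start with nymphs born within 24 hours and weigh the survivors once, pooled by plant, dividing by their number. Starting weights should be similar enough to skip, which you can check today by seeing whether final weight alone reproduces your existing rankings.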